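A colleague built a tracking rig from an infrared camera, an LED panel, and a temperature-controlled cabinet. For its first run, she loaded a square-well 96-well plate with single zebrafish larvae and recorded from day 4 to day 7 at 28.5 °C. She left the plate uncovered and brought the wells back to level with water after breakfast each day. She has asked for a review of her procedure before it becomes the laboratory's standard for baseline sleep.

The change I would make is to close the wells with optical qPCR film for the whole run. Her morning additions cannot keep the medium constant, because salt builds up for a day and then falls within seconds. Opening the cabinet disturbs the fish as well.

Although suffocation seems a risk, sealed larvae of this age do not appear to suffer, and users describe more sustained behavior. The improvement has not been measured, and its link to salinity remains an inference.

She should fill the wells to about the brim, dry the top surface, and smooth the film across, securing each rim. Her software may mistake bubbles for fish, so affected wells must be noted and omitted. A practice plate will show how many spare larvae that requires. She should then recalibrate detection through the film under day and night illumination, keep the cabinet closed, and reject further bubbles or leaks at the end.

Daytime swimming should remain vigorous through day 7. Otherwise, she should check health, temperature, and adhesion, and test sealed against refilled siblings.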